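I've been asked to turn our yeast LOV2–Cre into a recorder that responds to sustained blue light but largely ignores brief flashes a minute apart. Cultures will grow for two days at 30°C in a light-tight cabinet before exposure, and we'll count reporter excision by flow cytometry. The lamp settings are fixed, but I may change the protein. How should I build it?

Stray room light is the obvious worry, but the cabinet deals with that.

I need the switch to reset sooner, which means asking a mutation to alter one behaviour and spare the rest. Behaviours that rest on shared structure often fail together. I remember that a yeast origin recognition complex mutant, meant only to stop ATP hydrolysis, also loses ATP-stimulated DNA binding under stringent conditions.

My intended change is recovery, and the possible casualty is the dark fold restraining Cre, though that explanation is untested. Excision is permanent, so two days of leak would look like a record of light that never arrived.

In this fusion, recovery mutations often increase dark activity, so I'll start by expecting that. Other labs' findings are mixed, which means measuring it myself. I'll build several candidates, including T418S, and grow each beside the parent for the full two days, with and without subsequent light. Leaky or unresponsive ones go.

Nor can I borrow published speeds. T418S recovers roughly fourteen times faster in isolation, but I should expect only about twofold in the fusion. I'll test survivors at periods of 10 and 60 seconds, lit for 10–50% of the time, and keep one that lags behind the parent across long gaps but catches up across short ones.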